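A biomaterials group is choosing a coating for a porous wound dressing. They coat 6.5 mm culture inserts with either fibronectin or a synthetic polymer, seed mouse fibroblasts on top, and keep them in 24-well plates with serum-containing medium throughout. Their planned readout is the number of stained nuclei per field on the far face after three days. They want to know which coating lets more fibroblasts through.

Begin by accounting for every cell that leaves a pore. It can remain on the underside, settle on the well floor, or float. Call these totals U, F, and S. Setting aside division and death, the number that crossed is N = U + F + S.

The planned stain measures U alone. It ranks coatings reliably only if they retain similar shares of N, yet coatings change adhesion, and three days in serum allows ample shedding. A slippery surface could pass more cells and display the same number. The lower well must therefore be counted too.

1. Match serum between coatings, and prepare separate wells for 24, 48, and 72 hours, since shed cells accumulate.
2. Raise each insert gently and find its mean underside count per field, u.
3. Pellet the lower medium and count viable cells to get S.
4. Fix the floor with 70% ethanol and wash gently twice with PBS. Average about eight random fields at 100× to get b. If cells are scarce or clumped, image the entire floor.
5. For a field area a in cm², compute U = 0.33u/a and F = 1.9b/a. The constants are the membrane and floor areas, and their ratio shows why simply adding u and b shortchanges the floor nearly sixfold.
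6. Set D = F + S. Present U and D separately, then N = U + D and the missed share, D/N.

Equal U with greater D means more cells have gathered past that coating. Lower U with equal N points to poorer grip with unchanged passage. If D is negligible for both coatings, as it may be with these fibroblasts, the stain suffices.

Finally, test the starting assumption by checking viability and repeating with mitomycin C titrated to halt division without killing. Nothing in this accounting measures speed, which needs its own assay, such as wound closure.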